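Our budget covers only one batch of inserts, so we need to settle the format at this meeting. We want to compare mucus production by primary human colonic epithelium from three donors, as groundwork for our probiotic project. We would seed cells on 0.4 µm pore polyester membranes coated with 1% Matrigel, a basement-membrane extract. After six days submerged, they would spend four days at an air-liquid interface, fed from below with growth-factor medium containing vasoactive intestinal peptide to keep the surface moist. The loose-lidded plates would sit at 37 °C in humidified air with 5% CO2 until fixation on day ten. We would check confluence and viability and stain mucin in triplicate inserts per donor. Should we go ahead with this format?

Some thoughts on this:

Since the comparison is between donors, what matters is whether their inserts could differ for reasons other than mucus production. Growth rate is the first candidate, because a slower line might reach air exposure with gaps, leak medium upwards and differentiate later. Six submerged days is a reasonable time for colonic cells to close a monolayer, though, and we are already checking confluence and viability, so poor coverage would not be mistaken for poor secretion.

Drying could also affect inserts unevenly, particularly at the plate edges. However, humidified air at 37 °C under a lid leaves little gradient to drive evaporation, and the cells stay in contact with medium through the pores. Vasoactive intestinal peptide also stimulates chloride secretion, which draws water onto the apical surface. Every donor receives the same dose, so the mucus should stay hydrated under a common stimulus.

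The support itself seems unlikely to distort anything. Matrigel at 1% forms a thin coating, too dilute to make a gel that would encourage cysts or obstruct feeding. Pores of 0.4 µm pass nutrients and growth factors while keeping cells on top, and clear polyester suits imaging. Any staining background from the coating would be shared across donors and lie beneath the cells.

That leaves whether four days is long enough with growth factors still present. Goblet cells differentiate within a few days, in keeping with the colon's rapid turnover, and air exposure favours their maturation while letting secreted mucus accumulate. All donors get the same interval, so we would be comparing them at a matched point. Triplicate inserts will show how donor differences compare with variation between inserts, which is enough for groundwork on these three lines.

Yes, we should go ahead with this format and order the inserts as planned. I am fairly confident it will give us viable, mucus-producing monolayers and a fair comparison, and none of these concerns gives us a reason to change it.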